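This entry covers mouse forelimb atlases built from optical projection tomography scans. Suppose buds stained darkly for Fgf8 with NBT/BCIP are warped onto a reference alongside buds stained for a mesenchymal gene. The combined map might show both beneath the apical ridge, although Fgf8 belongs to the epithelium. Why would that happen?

Dark Fgf8 stain maps falsely into mesenchyme in chick wing buds. Hidden landmarks may be responsible, or broad signal, or coarse mapping. Mouse needs its own check.

1. Map ridge and adjoining mesenchymal markers in a few embryos each. Match your darkest staining and thresholds, since faint stain could conceal errors.
2. Hybridise stage-matched sections. Overlap found only in maps is false, whatever caused it.
3. If boundaries agree, keep your protocol. Otherwise, treat overlaps to that depth as unresolved, try fluorescent tyramide, and decide coexpression on sections, because warping cannot reliably separate touching layers.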